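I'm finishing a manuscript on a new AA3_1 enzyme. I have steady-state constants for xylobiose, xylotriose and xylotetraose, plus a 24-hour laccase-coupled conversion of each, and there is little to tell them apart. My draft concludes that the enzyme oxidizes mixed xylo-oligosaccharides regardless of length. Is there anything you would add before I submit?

Add a reaction containing all three sugars, since your conclusion concerns a mixture you haven't tested. An AA3_1 enzyme can favor longer chains more strongly than its constants suggest, although nobody knows how commonly. Use 5 mM of each with your laccase-coupled system, in triplicate, keeping enzyme per reducing end unchanged. Measure each sugar and acid chromatographically at early and intermediate times, then report pairwise selectivity as ln(1 − fA)/ln(1 − fB), with f the fraction oxidized. Without those data, write that the efficiencies are similar but longer chains might still be used first.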